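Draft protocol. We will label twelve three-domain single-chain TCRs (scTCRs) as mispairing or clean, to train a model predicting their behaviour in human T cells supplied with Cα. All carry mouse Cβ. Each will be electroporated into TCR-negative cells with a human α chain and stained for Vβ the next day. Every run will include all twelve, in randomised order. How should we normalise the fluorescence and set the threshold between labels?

Comments. Day-to-day drift is unlikely to bias the labels, because every run contains every construct.

The labels, though, come from a system stripped of competitors and will be applied to one that has them. An interaction measured without rivals looks more prevalent than it will be among them, and rescaling cannot recover the missing information. Here α has no β to bind, and the scTCR has no Cα. Nearly any α rescues an scTCR in those circumstances, so the model would learn to condemn constructs that assemble acceptably in T cells.

Reserve the mispairing label for what withstands competition:

1. Run each scTCR alone, with Cα, with α, and with α plus a full-length, nonparental β from another Vβ family. Use parental and several unrelated human α chains.
2. Subtract the scTCR-alone Vβ signal from both the α-plus-β and Cα signals, and divide the first by the second. This index is unvalidated and has no established cutoff, so keep it continuous and report replicate variation.
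3. Silence each scTCR with a CDR3α point mutation. Confirm surface expression without multimer binding when Cα is supplied.
4. Add intact parental α to the mutant, with β and Cα, and record restored binding as Vα replacement.
5. Confirm the labels in primary T cells, taking mutant plus Cα as background.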